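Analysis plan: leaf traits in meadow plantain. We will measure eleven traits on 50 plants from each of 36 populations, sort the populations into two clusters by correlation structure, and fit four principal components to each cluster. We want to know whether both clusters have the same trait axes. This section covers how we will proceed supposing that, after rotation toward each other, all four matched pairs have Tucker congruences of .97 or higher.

We will interpret the four axes as equivalent across clusters.

Separate fits cause trouble when clusters share only some components and a low congruence is read as a difference. At moderate noise, even an exactly shared component falls below .95 about half the time after rotation to maximal congruence. Such a shortfall would call for fitting all populations jointly, with common and cluster-specific components, and seeing where fit levels off as more become specific.

In the case covered here, every pair already clears .95. The weakness of separate fits is overlooked sharing, and no component is left whose sharing could have been overlooked.

For each pair of loading vectors x and y, we will report the congruence, Σxy/√(Σx² × Σy²), together with the rotation used. We will tabulate both sets of loadings and name each axis from its strongest traits. Equivalent will mean close enough to carry the same biological interpretation, without implying identical loadings. The separate fits will stand as the final analysis.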